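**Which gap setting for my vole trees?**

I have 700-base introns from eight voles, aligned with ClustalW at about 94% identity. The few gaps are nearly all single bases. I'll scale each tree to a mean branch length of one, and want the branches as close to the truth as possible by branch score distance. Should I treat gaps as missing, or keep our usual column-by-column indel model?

**Best answer**

A richer model fed an estimated input always gives me pause, because it can end up fitting the errors in that input. ClustalW pushes unrelated bases into shared columns, which the indel model then explains with false events. At your identity, this can wipe out its advantage in recovering the correct topology and put it a little behind.

For that reversal to decide your choice, though, branching order has to be the criterion. You want a small normalized branch score distance, and on that measure the model's advantage survives ClustalW. Expect roughly a tenth less error on average, going by simulations of small trees. Your taxon count, identity and single-base gaps fit those conditions, so keep the indel model and scale the trees as planned.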